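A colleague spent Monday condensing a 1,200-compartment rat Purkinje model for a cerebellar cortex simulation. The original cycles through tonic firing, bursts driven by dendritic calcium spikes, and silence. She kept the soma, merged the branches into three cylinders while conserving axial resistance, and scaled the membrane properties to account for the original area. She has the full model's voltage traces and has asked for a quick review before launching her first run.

Merging and correcting area is standard practice, but it leaves the excitable dendrite too near the soma. Expect this cell to lose its tonic phase, even with added dendritic load. She should insert a thin cylinder with active dendritic membrane next to the soma, initially 400 µm long and 3 µm across. She should then adjust its length at her axial resistivity, updating the area correction, until all three phases match. Immediate bursting calls for more length. Absent bursting calls for trying both longer and shorter cylinders, since either extreme can cause it.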